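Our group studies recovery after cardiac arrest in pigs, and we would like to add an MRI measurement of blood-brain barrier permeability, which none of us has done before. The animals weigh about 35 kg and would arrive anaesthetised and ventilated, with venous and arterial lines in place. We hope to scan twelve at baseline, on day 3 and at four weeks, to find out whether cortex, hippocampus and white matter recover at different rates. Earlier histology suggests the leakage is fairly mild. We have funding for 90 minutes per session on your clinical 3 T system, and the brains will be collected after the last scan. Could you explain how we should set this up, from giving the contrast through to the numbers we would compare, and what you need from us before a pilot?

I'd use dynamic contrast-enhanced MRI with Patlak analysis, which suits mild leakage. You image repeatedly while gadolinium circulates, then use blood and tissue concentrations to estimate the leakage rate, Ki, and plasma volume, vp.

Allow 25 minutes for transfer and positioning, 20 for anatomical, FLAIR and diffusion scans, and 10 for T1 and B1 maps. Then run a 3D spoiled gradient echo for 25 minutes, starting with roughly 1.5 mm voxels, TR 5 ms, minimum TE, a 12 to 15 degree flip angle and 15 seconds per volume. After three minutes of baseline, inject gadobutrol at 0.1 mmol/kg (3.5 mL at 35 kg) intravenously by pump over about a minute, followed by 20 mL of saline. Keep anaesthetic, temperature, blood pressure and PaCO2 consistent, and reweigh each visit because pigs grow quickly.

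Take the blood curve from the sagittal sinus, corrected with that day's haematocrit. The sinus is small, so check it in the pilot against timed arterial samples assayed for gadolinium. Fit each region's average curve, omitting the first couple of minutes after injection, and keep hippocampal outlines clear of choroid plexus.

Expect Ki around 0.0001 to 0.001 per minute in healthy tissue. Compare changes from baseline in a mixed model, where the region by time interaction from day 3 to four weeks tests differing recovery. Two follow-ups show the extent of recovery, while a rate needs another, perhaps at day 10.

Ki combines permeability and vessel surface, which is greater in grey matter, so report vp and run the model with and without it as a covariate. Wider vessels hold more plasma per unit surface, so adjustment can hide a real permeability increase. Afterwards, stain matching sections for albumin or IgG, and measure vessel density and diameter to check how well vp tracks surface, since this varies.

Pilot two healthy pigs twice, including a contrast-free run to measure drift, and one or two at day 3. If injury is lost in the noise, try 0.2 mmol/kg and larger regions.

Beforehand, we need your arrest model, expected survival, histology, anaesthetic plan and post-arrest renal function, plus details of implants, ventilator and monitors for MRI safety review. Please also confirm that your approval covers repeated anaesthesia and contrast.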